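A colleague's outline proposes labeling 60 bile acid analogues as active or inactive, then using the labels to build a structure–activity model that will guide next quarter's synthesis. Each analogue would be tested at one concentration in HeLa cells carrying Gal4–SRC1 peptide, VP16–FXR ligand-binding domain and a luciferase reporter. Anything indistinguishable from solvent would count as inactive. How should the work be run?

Review: Settle whether the cells need added RXR before assigning any labels. In this system, chenodeoxycholic acid and lithocholic acid look inactive at 10 μM without it, yet both respond when it is cotransfected. That holds despite Gal4 providing the DNA binding. As written, the screen could teach the model that useful weak agonists do nothing, steering synthesis away from them.

Add a pilot plate with vehicle, obeticholic acid and lithocholic acid, each with and without unfused RXR. In 96-well format, use 5 ng per hybrid plasmid and 50 ng pG5luc, and match total DNA throughout. Take 5 ng of RXR plasmid as a first guess and titrate to the smallest effective amount. Wells with empty VP16 and RXR will show whether responses depend on FXR. Check basal luminescence alongside the induction ratios.

If the pilot shows an FXR-dependent response only with RXR, screen all 60 analogues at that one RXR dose. Check the hits against empty VP16, and train the model on labels defined as recruitment in the presence of RXR.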